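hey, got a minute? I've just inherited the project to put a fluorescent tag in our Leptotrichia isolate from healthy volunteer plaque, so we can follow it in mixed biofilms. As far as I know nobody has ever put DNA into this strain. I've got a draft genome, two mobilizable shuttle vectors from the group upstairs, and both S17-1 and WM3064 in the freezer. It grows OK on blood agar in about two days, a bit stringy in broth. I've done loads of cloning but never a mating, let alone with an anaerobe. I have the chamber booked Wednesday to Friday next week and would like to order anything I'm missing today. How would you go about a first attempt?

I'd try both vectors from WM3064, since omitting DAP removes the donor. Order DAP, blood plates, your vectors' antibiotics and an anaerobic jar with sachets, because selection will outlast your booking.

This week, transform the donor and find the lowest antibiotic concentration that stops your isolate. Start the recipient in the jar on Monday, and prereduce plates on Tuesday.

On Wednesday, mix washed, mid-log donor with scraped recipient, roughly 1:1 and 5:1, and spot thickly on blood agar with 0.3 mM DAP. Mate anaerobically overnight at 37°C, then plate on selection without DAP, alongside each parent alone. Allow a week, then restreak and confirm by PCR, since stringy clumps can mimic resistance.

If nothing grows, check the genome for restriction systems and native plasmids whose replicon you could borrow.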